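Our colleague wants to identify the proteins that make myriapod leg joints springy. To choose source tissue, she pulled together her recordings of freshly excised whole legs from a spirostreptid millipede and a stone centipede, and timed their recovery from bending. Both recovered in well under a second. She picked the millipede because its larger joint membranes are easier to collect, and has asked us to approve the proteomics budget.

Approval should wait, because the recordings do not show that the chosen membrane is a spring. In millipedes, the slender coxal outlet seems to keep hemolymph in an excised leg, letting flexion build the pressure for recovery. Stone centipedes appear to reach similar speeds with an elastic membrane. She risks analyzing the wrong animal.

She should take fresh, unfixed legs of both species in buffered saline and time equal bends with the coxa present, then absent. She should next test single joints, with the segments on either side cut to half length and left open. Wherever a joint still recovers, she should divide its ventral membrane, keeping the dorsal hinge whole.

Tissue qualifies for proteomics if the isolated joint recovers quickly and loses that ability when the membrane is divided. A leg that becomes tens of times slower without its coxa, and whose isolated joints remain flexed, is probably mainly hydraulic. The species contrast is only tentatively established, so her own checks should decide, ideally backed by torque curves at regulated pressure.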